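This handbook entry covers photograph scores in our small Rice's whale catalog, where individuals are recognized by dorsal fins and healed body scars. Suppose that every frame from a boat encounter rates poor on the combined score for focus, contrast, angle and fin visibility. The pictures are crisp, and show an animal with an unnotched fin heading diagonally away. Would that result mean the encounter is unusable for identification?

It would mean that the fin is badly presented. The body may still identify the whale.

1. Break down the total. Excellent focus (1), ideal contrast (1), a complete fin (1) and an oblique angle (9) already reach 12, where poor begins. Angle alone can therefore fail a flawless picture.
2. Record focus plus contrast as its own grade. This separates the quality of the image from the position of the fin.
3. Examine the skin. Depressed cookiecutter scars can be prominent in oblique views, and neither grade measures how well they can be read.
4. Retain legible features at any angle or distance, since scars are often the chief evidence for an animal like this. Omit frames too remote, soft or partial to reveal detail.
5. Require agreement between two examiners, one conspicuous feature and multiple body marks, because this fin cannot corroborate a match.
6. File the clearest views of each available side and angle, so that later encounters can be compared with them.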